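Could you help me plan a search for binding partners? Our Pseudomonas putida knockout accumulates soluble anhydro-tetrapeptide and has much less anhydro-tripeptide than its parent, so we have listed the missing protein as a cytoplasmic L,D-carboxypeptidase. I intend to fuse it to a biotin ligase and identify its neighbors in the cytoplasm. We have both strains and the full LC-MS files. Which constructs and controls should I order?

Hold the order until you know the compartment. Those fragments reflect the wall that released them, so losing a periplasmic L,D-transpeptidase could produce your result too.

1. Look for UDP-MurNAc-tetrapeptide in both strains. Accumulation in the knockout supports failed cytoplasmic trimming.
2. Compare muramidase-digested sacculi. Depleted 3-3 cross-links and tripeptide stems favor a transpeptidase.
3. Block import by deleting ampG in both strains, then remeasure cells and medium. The anhydro-tetrapeptide difference should disappear if the enzyme is cytoplasmic.

Design your bait and controls for the compartment these results support, or you may catalog irrelevant neighbors.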